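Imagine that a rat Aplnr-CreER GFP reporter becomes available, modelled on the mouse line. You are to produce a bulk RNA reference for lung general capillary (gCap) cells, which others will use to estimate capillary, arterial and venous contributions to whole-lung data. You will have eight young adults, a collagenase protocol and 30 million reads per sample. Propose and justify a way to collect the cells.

Model answer: A single gene is being offered as the boundary of a cell type that lies on a continuum. Expression seldom stops exactly where anatomical names change, so selection by that gene tends to bring along adjacent types, whose properties become part of the average.

Here the continuum runs from artery through capillary to vein. Collecting every fluorescent endothelial cell could write arterial and venous genes into the gCap reference, and later users might assign those vessels' RNA to capillaries.

In mouse lung, Aplnr-CreER marks mostly gCap cells, but close to 4% of labelled cells in sections occupy veins and arteries. The smallest vessels may be missed, and labelled venules share capillary transcripts such as Gpihbp1 and Npr3. A mouse CD31⁺ GFP⁺ sort is thus enriched, with purity unmeasured. For the rat this is a suspicion, to be settled first by examining arteries and veins for GFP in sections.

Next, sort live, single CD31⁺ GFP⁺ cells, excluding blood and epithelial cells, and profile a pilot at single-cell resolution. If other vessel types appear, add a venous exclusion and a positive gCap marker. CD157 and Kit are the respective candidates, though they need validation even in mice. Set gates with fluorescence-minus-one controls, and require depletion of arterial and venous transcripts that were not sorted on. Should that fail, build the reference from computationally selected gCap cells.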